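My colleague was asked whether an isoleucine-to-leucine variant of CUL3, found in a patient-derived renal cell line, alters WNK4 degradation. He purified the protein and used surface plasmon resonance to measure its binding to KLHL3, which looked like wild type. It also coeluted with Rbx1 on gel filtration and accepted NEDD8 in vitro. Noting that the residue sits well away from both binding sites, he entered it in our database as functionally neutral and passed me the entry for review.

I would change the entry to "assembly normal, function untested." WNK4 was absent from every assay. A cullin can bind its adaptor properly and still reduce that adaptor's binding to substrate, even through a modest change at a distant residue. At worst, a ligase recorded as fully active could leave its substrate untouched. Such behavior is thinly documented, so it is a reason to measure before deciding.

He should return to the instrument, capture equal amounts of KLHL3 alone, with wild-type CUL3–Rbx1 and with variant CUL3–Rbx1, and confirm comparable cullin occupancy. He should then inject a concentration series of WNK4, using the longest well-behaved construct, and compare affinity and response per captured KLHL3.

The renal cells matter just as much, since purified proteins may miss a cellular effect. He should silence CUL3 and KLHL3 independently there and in several wild-type lines, verifying each knockdown. If WNK4 climbs only in the wild-type lines, the patient's pathway is probably already off. Restoring wild-type CUL3 would help assign the cause. If degradation fails despite normal recruitment, ubiquitin transfer is the next step to examine.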